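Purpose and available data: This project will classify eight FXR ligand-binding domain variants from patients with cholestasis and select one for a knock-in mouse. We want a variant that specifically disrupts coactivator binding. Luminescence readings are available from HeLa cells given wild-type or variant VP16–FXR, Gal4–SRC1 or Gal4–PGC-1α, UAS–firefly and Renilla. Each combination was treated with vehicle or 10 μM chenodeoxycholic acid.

Prerequisite: No variant will be classified until we have tested whether the assay needs added RXR. Although Gal4 tethers the coactivator to DNA, recruitment can depend on FXR's heterodimer partner. Without it, even wild-type FXR can appear unable to recruit either coactivator with chenodeoxycholic acid, making harmless and damaging variants look alike. Repeating with a potent agonist could still miss PGC-1α.

Calibration: Wells in 96-well plates will receive 50 ng UAS–firefly, 5 ng wild-type VP16–FXR, 5 ng Gal4–coactivator and, unless encoded by the Gal4 vector, 1 ng Renilla plasmid. Unfused RXRα will be omitted or titrated around 5 ng, with empty vector keeping DNA constant. Vehicle, obeticholic acid or chenodeoxycholic acid will be added at 24 hours, and plates will be read at 48 hours. Because the supporting evidence is narrow, we will assume no particular gain from RXR.

Measurement: The response will be the ligand-treated firefly/Renilla ratio divided by the vehicle ratio from an identical mix. Baselines will be tabulated separately in case RXR alters them. The lowest RXR dose yielding clear, reproducible wild-type responses will be fixed for all variants. If added RXR is needed, new measurements will replace the existing ones. Empty VP16 with RXR retained will test FXR dependence. A flat obeticholic acid control will prompt a review of RXR before ligand quality or uptake.

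Classification: Each variant will be compared with wild type for both coactivators, since SRC1 recruitment can be lost while PGC-1α recruitment survives. Any variant with reduced signal will also be tested as a VP16 fusion against Gal4–RXR. Loss in that test will flag a possible dimerization defect.

Selection: The mouse candidate must show reproducibly impaired recruitment with preserved dimerization, under conditions where wild type responds. Its phenotype will be stated as a recruitment defect in the presence of RXR, which may contribute its own coactivator contacts.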